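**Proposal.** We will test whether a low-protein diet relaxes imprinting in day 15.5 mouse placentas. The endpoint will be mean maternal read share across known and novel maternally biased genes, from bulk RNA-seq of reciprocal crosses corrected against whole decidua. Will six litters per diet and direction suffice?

**Review.** The endpoint takes everything extracted from a tissue to have originated within it, so adhering material will inflate it. Selenite stuck to algal cells is mistaken for their contents in just this way.

Here, maternal cells attached to invasive trophoblast add maternal reads. If the diet merely thinned that layer, you would report relaxed imprinting, and extra litters would only strengthen the mistake.

Correction can balance the genome while missing this layer's genes, probably because whole decidua dilutes them. Even strong reciprocal bias without decidual or blood enrichment therefore doesn't qualify a novel gene. Restrict the endpoint to genes whose imprinting is confirmed in trophoblast of fetal genotype and which the adjoining maternal cells barely express, since those cells can shift even a true imprint's ratio. Then calculate litter numbers from that panel's between-litter variance.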